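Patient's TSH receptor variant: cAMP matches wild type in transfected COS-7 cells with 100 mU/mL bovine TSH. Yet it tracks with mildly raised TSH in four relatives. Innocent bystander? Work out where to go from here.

I wouldn't call it a bystander yet. Bovine TSH at 100 mU/mL is saturating, and COS-7 overexpression adds receptor reserve, so a partial loss of function could look entirely normal. Mild familial TSH elevation fits a heterozygous variant of that kind, though four relatives alone don't prove it.

I would proceed in this order:

1. Run a full cAMP curve from about 0.001 to 100 mU/mL in half-log steps, comparing EC50 and maximum across at least three independent transfections. Include empty vector, a known partial-loss variant and unstimulated wells, since this receptor's basal activity can also fall. A rightward shift is my best bet.

2. Test recombinant human TSH alongside it. Bovine TSH is more potent at the human receptor and could conceal a defect in responding to the patient's own hormone.

3. Titrate the receptor plasmid down tenfold or more, keeping total DNA constant, and measure surface expression by flow cytometry on intact cells. Low surface levels suggest a folding or trafficking defect, while a shift at matched expression suggests impaired binding or coupling.

4. If those results are normal, measure IP1 for a selective Gq defect, which requires high TSH concentrations. Also coexpress variant and wild type equally to look for interference in the heterozygous state.

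5. Meanwhile, obtain TSH, free T4, TPO antibodies and genotypes from both affected and unaffected relatives. Normal free T4, negative antibodies and a normal or small gland support TSH resistance. Repeat one raised TSH on another platform to check for assay interference.

If function remains normal or segregation breaks down, keep the variant classified as uncertain and look for a linked noncoding change or deletion in TSHR, then use a congenital hypothyroidism panel including DUOX2 and PAX8.

Even a confirmed defect would not itself call for levothyroxine. People with compensated resistance often need only monitoring, with closer endocrine review in young children and during pregnancy.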